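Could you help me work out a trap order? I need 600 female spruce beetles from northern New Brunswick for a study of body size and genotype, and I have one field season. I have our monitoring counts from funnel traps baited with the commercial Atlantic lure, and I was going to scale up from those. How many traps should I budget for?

Your counts come from a frontalin-based lure that poorly matches what New Brunswick beetles emit. Switch to MCOL, seudenol and spruce terpenes, without frontalin, and expect several times the catch. Evidence covers few sites, so compare both baits in randomized blocks early in the flight.

Then calculate traps = 600 / females per trap per season. Expect only about a quarter to be female: assuming 100 spruce beetles per trap, you need 24 traps, plus spares. Identify specimens before genotyping, because eastern larch beetles also come to this blend.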